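A hasty reader, seeing intact neurons in normal mouse brain slices three months after scrapie infection, might decide that the prions do them no harm. The damage simply comes later. Schedules adapted from slices that overproduce prion protein end before there is any loss to measure.

Likewise, mouse granulocyte-monocyte progenitors seem poor sources of dendritic cells at the standard one-week harvest, which suits a faster progenitor. Their output peaks in the third week, probably because they have several developmental steps to complete.

Both errors come from giving a slow process only the time that a fast one needs.

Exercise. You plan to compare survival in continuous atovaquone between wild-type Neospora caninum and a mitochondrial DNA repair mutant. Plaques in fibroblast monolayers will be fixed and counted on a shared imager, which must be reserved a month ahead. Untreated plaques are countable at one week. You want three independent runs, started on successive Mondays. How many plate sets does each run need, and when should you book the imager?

Solution. The obvious booking is a week after each start. That treats untreated growth as the standard, just as the overproducing slices and faster progenitors were. If drugged survivors develop slowly, all three runs will understate survival, and their agreement will make the mistake convincing.

In the related parasite Toxoplasma, a repair mutant can survive atovaquone yet need about twelve days to form plaques. Whether Neospora does so must be checked. Prepare three sets per run: vehicle plates, treated scoring plates and treated spares. Add drug after invasion and leave it on. Fix vehicle plates at one week, and inspect the spares on days 5 and 7 for healthy vacuoles, which would indicate survivors needing longer. Plan to fix both strains' treated plates together around day 12, moving the date if the spares require it. Stained plates keep, so book imaging about three weeks after the last run starts.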